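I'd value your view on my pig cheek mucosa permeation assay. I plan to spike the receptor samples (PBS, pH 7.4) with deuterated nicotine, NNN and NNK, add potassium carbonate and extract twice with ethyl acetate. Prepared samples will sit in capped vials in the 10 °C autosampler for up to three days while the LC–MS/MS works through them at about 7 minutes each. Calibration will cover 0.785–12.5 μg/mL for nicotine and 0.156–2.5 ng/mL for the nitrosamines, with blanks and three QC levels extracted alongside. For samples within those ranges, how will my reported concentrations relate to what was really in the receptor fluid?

I start from what the instrument measures, which is each analyte's signal relative to its deuterated partner. Because the standards go in before extraction, incomplete recovery, solvent evaporation and ion suppression should largely cancel.

Could I see nitrosamines if none had permeated? Nicotine is present in a several-thousand-fold excess, so I take that seriously. However, its precursor ion is at m/z 163, against 178 for NNN and 208 for NNK, so it will not ordinarily register in their transitions. Making nitrosamines during preparation would require a nitrosating agent and is favoured by acid. Some nitrite might cross from a tobacco donor, but neutral PBS followed by carbonate gives it very little opportunity to react.

I also wonder about the three-day wait. These compounds should be stable in capped vials at 10 °C away from strong light, and the usual ring or methyl deuterium labels do not readily exchange. Any modest loss would affect analyte and standard alike, and QCs spread through the run would reveal drift.

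I therefore expect your reported concentrations to match those in the sampled receptor fluid within ordinary assay error, roughly 15%, or 20% near the lowest calibrators, with no appreciable systematic bias.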